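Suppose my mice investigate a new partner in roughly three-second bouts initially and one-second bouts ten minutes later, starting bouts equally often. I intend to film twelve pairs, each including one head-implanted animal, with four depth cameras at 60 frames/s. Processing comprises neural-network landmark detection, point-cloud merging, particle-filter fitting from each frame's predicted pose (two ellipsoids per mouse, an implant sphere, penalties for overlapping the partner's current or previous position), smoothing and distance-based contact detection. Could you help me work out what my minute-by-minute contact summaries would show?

The detail I notice is that each fit starts from a predicted pose, so a mistake during close contact could carry forward. To alter your summaries, though, such mistakes would have to repeatedly add or erase a good fraction of a second of contact. At 60 frames/s, mice typically move only a few millimeters between frames, four views limit occlusion, the overlap penalties discourage the models from collapsing together or trading places, and the implant anchors identity. Your bouts span about 180 and 60 frames, so a few bad frames hardly affect the contrast, and even an identity swap leaves the distance between animals unchanged.

Your summaries should therefore show a roughly flat number of bouts per minute, mean duration falling from about three seconds to one, and total contact time falling to about a third. At an illustrative five bouts per minute, that is 15 seconds dropping to 5, or 25% to 8%. Individual pairs will be noisy, but the twelve-pair average should show mice engaging just as often and disengaging sooner.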